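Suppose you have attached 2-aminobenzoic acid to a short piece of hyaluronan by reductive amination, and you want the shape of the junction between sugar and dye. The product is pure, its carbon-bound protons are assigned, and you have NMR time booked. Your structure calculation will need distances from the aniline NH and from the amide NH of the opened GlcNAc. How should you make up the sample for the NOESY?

Those two protons are lost in opposite ways, the aniline NH probably through protonation and the amide through base catalysis. Generic exchange rates suggest compromising at pH 7.5 to 8, but this amide survives more base than they imply. Make pH 9.4 your leading candidate. Because that value rests on one compound, record 1D spectra from pH 6 to about 10, closely spaced above 8.5, and choose where the weaker signal is best. Then compare proton and carbon shifts there and at pH 6. Agreement supports using your structure near neutrality.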